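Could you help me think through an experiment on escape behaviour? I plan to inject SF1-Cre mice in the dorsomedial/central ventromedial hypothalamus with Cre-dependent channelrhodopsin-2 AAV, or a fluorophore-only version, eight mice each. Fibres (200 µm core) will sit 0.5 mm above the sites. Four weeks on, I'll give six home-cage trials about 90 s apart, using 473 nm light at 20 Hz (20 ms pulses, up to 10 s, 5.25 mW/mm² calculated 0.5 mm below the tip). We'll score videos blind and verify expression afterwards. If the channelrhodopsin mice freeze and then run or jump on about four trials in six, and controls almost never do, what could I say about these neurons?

The main alternative to consider is that the light itself provokes escape, particularly by warming the hypothalamus. Delivering 5.25 mW/mm² at 0.5 mm depth requires roughly a few milliwatts at the tip, depending on the scattering model. At a 40% duty cycle, that averages around 1 to 2 mW, which should warm nearby tissue by a few tenths of a degree at most, with ample cooling over 90 s. Such warming can nudge firing rates but is unlikely to cause jumping. More decisively, the fluorophore-only mice receive the same heat and visible light and almost never respond, so neither explains the difference.

A second question is whether the responding cells are the intended ones. Virus can spread beyond the injection, but Cre dependence restricts expression to SF1 cells, which in this region are concentrated in the dorsomedial and central VMH. Substantial expression elsewhere beneath the fibre would be needed to change the attribution. That is unlikely and would show in the planned histology.

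With expression and placement confirmed, the result would support the conclusion that optogenetic activation of SF1-expressing neurons in the dorsomedial/central VMH is sufficient to evoke freezing followed by escape-like running or jumping, on about two thirds of trials under these conditions, without an external threat. Whether these neurons are required for escape from natural threats, or normally fire in this pattern, would take inhibition and recording experiments.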